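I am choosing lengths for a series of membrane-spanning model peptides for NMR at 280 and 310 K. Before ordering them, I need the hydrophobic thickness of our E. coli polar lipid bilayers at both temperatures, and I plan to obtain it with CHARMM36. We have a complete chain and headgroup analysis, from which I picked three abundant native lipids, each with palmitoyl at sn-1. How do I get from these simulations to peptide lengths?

Divide hydrophobic thickness by 0.15 nm per residue to estimate an untilted helix's length. First revise your lipids, though, because an artificially ordered cold membrane would point you toward overly long peptides.

The priority is saturation. Your selection fixes it at one half, while the extract is nearer 37%. Tally all measured chains as saturated, unsaturated or cyclopropanated, and reproduce those proportions together with the headgroups, counting four chains per cardiolipin.

You also need to compensate for the discarded minor chains, which help prevent ordering. Use non-native 18:1 Δ9 wherever you would have used Δ11, since its kink lies closer to the chain's center.

A suitable starting point is 72% POPE, 23% PG with two cy17:0 cis-9,10 tails, and 5% cardiolipin with one cy17:0, one oleoyl and two palmitoyl tails. This is 39% saturated, and you can tune it to your batch.

Reports of success are mixed, so check before ordering. Plot area, thickness and trans fraction at several temperatures beside a full-composition simulation, using microsecond replicates at 280 K. A bend at the cold end signals ordering.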